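Equal treatment can produce an unequal contest when the contestants work best under different conditions. Platelet testing offers an example. In citrated blood stimulated with the peptide TRAP, plain saline appears to outperform calcium-containing saline minutes after collection, but calcium wins after half an hour. The cause is unknown. The general point is that a ranking obtained at one setting may belong to that setting.

**Exercise**

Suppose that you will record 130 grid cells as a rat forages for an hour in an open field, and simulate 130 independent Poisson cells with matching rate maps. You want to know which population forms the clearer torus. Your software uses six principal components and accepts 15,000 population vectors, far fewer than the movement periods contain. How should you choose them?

**Solution**

The task invites a single selection rule for data of two origins. Any such rule may sit nearer one candidate's optimum and understate the other.

The datasets correspond to the diluents, and the rule to the delay. The analogy gives no direction, which must be learned from grid cells themselves. Recordings show their torus in the most active vectors and largely lose it in random ones. Non-oscillating Poisson simulations do the opposite, probably because their busiest moments reflect noise and not shared oscillation peaks. Random sampling alone would thus wrongly award the model an outright win.

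As your main analysis, take both the 15,000 most active and 15,000 random vectors from each dataset. Add a control simulation with all rates multiplied by one shared oscillation, typically near 4 and 8 Hz, which should respond like the recording. Repeat over about 20 simulations and draws, and report every dataset under both rules.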